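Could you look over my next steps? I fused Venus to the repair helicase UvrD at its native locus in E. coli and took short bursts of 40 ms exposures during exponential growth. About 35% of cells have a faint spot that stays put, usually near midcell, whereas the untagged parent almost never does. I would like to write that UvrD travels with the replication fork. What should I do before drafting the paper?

Free fluorescent protein at low expression can give stationary, fork-like spots in roughly 30% of cells, even when untagged cells are blank. Your result could therefore be entirely background. Labs differ on this, so measure it yourself. Delete the uvrD coding sequence from your fusion, keeping its transcription and translation signals, and score that strain identically in independent experiments. Claim fork association only if the fusion clearly exceeds both this strain and its own non-replicating cells. Image replisome subunits of known copy number too, so that you can report any negative result with a detection limit.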